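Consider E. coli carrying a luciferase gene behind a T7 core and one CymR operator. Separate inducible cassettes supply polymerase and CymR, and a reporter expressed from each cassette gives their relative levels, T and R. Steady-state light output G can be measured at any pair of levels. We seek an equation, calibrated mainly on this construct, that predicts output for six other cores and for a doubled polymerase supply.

Begin by treating the promoter as empty, polymerase-bound or repressor-bound. Define the drive x = T/K_A, where K_A is the core's activation constant, and give these states the weights 1, x^m and (R/K_R)^n. With maximum α and background β, the active share yields

G = β + αx^m/[1 + x^m + (R/K_R)^n].

This term halves when (R/K_R)^n = 1 + x^m, so stronger drive already demands more CymR. However, it also implies that every core falls to β as R grows. Real promoters of this family stop higher, and the excess scales with x. A constant fitted on a weak core would thus underestimate a strong core's floor.

The missing contribution must survive large R and keep growing when activation saturates. It must therefore be added outside the fraction:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

The linear form is empirical. Polymerase might gain access after replication, before repressor rebinds, but that explanation is untested.

The limits of this equation dictate the measurements.

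1. At T = 0, G = β. Measure every construct this way to reveal accidental host promoters, then redesign them or raise their β.
2. At R = 0, the repressor parameters K_R and n drop out, and δx is comparatively small. A polymerase titration on the reference core fixes α, β, K_A and m, which should be fitted freely.
3. At large R, G approaches β + δx. Titrate CymR at fairly strong drive, verifying that R still increases along the plateau. Then δ = (floor − β)/x, while the transition fixes K_R and n.
4. Only K_A depends on the core. One unrepressed, subsaturating measurement determines it for each new core, and doubling polymerase simply doubles x.
5. Floors minus β should consequently lie on one line through the origin against x. Verify this with a dissimilar core and the doubled supply, since polymerase transfer is less established. Compare predicted outputs logarithmically to expose floor errors.

Refit K_R, n and δ if operator number, position or polymerase type changes. Do not assume transfer to σ70 promoters, or where many binding sites deplete free regulator.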